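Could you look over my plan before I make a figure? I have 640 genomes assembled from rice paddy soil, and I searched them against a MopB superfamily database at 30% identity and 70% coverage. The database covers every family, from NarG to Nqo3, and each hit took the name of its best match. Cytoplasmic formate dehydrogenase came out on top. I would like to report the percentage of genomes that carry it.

That percentage could count complex I as formate dehydrogenase. Its Nqo3/NuoG subunit shares the fold but lacks the metal ligand. One residue barely changes a score, so best matches mislead even with Nqo3 in your database.

Align every hit, however strong, with characterized members of both families. Locate the metal-ligand column from a known structure, avoiding the iron-sulfur cysteines. Keep sequences with cysteine or selenocysteine there, exclude well-aligned ones without either, and mark the rest unresolved. Divide genomes with a retained hit by 640, and report prevalence with and without unresolved candidates.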